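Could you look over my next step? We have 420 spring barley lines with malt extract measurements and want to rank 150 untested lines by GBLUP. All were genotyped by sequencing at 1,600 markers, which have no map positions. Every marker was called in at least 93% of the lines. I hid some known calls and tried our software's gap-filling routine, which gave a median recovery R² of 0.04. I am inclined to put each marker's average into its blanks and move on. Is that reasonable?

Most people would start with marker means, and for your barley that is the right choice.

Means become costly when a large share of calls is absent, such as half or more. So much of each line is then set to the population average that its relationships fade. In that setting, random forest imputation can improve trait prediction even with recovery R² near zero, so the imputer has to be chosen by cross-validated prediction.

Your worst marker lacks only 7% of its calls, well within the roughly 20% up to which means generally suffice. The observed calls already describe the relationships well. That call rate justifies your plan, whatever the recovery score.

Code the genotypes as 0, 1 and 2, calculate each marker's mean across all 570 lines, and enter it unrounded in the blanks. Build the relationship matrix and fit GBLUP to malt extract. Estimate predictive ability by repeated cross-validation among the 420 tested lines, checking within any subpopulations, and then rank the 150 candidates.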